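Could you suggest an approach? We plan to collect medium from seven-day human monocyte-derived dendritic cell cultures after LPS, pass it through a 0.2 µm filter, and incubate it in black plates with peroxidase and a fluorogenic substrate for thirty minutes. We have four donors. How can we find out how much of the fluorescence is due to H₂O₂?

You need to take one substance away and attribute the difference to its absence. That can go wrong when its source is alive and has time to adjust. Monocytes kept with catalase throughout differentiation, for instance, can end up with a higher internal oxidant signal, probably because they step up production.

Such a response needs cells to be present during the removal. Yours will grow undisturbed, and the filter will exclude them before the assay begins, so nothing in the well can adapt.

Ordinary catalase subtraction will do. Divide each fresh filtrate in two, give one half about 1000 U/mL catalase and the other an equal volume of buffer, and leave both for ten minutes. Then add the peroxidase and substrate, and read alongside peroxide standards. The fluorescence that catalase abolishes is the share due to H₂O₂.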